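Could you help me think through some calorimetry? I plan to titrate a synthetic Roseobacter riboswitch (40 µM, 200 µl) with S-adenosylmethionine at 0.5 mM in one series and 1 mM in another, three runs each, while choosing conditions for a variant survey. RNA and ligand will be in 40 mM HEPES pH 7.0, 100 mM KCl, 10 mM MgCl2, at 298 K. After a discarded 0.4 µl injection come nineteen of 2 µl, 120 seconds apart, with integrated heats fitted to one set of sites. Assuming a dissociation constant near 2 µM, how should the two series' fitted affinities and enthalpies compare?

The shape of the isotherm depends on the RNA concentration divided by the dissociation constant. That is about 20 in both series, comfortably within the range where affinity, enthalpy and stoichiometry can be fitted together.

Your cell holds 8 nmol of RNA. At 0.5 mM, each injection delivers 1 nmol of SAM, so you reach equivalence around the eighth injection and finish at a molar ratio of roughly 2.5. At 1 mM, you reach it around the fourth and finish near 5. Both approach saturation, with the first sampling the transition more finely and the second giving a longer plateau.

Could heat from injection and dilution separate the series, given that it may be larger with the stronger syringe solution? It would need to be a sizeable fraction of the binding heat. Taking a rough binding enthalpy of −10 to −20 kcal/mol, early injections will release about 10–20 µcal at 0.5 mM and twice that at 1 mM. Diluting millimolar ligand into the same buffer and salts should give something like a few tenths of a microcalorie, and the RNA is diluted by only 1% per injection. That background is small and nearly constant, so the usual offset in the fit takes care of it.

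The larger early peaks at 1 mM simply reflect more SAM binding per injection. Once heats are expressed per mole injected and plotted against molar ratio, both series should lie on the same curve.

You should therefore get the same dissociation constant, near 2 µM, and the same molar enthalpy, within the scatter of your triplicates. Either concentration will serve for the survey, with 0.5 mM defining this affinity a little more precisely and 1 mM better saturating weaker variants.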